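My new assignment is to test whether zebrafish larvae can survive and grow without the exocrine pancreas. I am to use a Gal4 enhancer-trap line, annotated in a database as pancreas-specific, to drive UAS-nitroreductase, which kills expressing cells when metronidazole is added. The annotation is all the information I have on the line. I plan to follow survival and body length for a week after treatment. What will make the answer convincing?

A tank of dead larvae could have me calling the pancreas indispensable when a different driver would have let them live. Flies show the danger. The salivary gland drivers AB1-, C147-, T155- and 34B-Gal4 leave no larvae with UAS-hid, yet an unheated third-chromosome hsp70-Gal4 gives larvae without detectable glands that can pupariate. I can't expect that particular remedy to transfer to fish, and my line may be fine, but I can borrow the checks.

First I'll cross the driver to a fluorescent reporter alone and examine whole larvae at each stage through the treatment period. Looking only after ablation could miss stray expressing cells, since they might already be dead.

Then I'll treat a small batch carrying driver, reporter and nitroreductase, confirm that the tissue disappears, and count survivors. Siblings without nitroreductase will get the drug too. If possible, I'll run an independent pancreas driver alongside.

I'll commit to this line if expression is confined, the tissue goes and enough fish live. If they all die, I'll change drivers before drawing any conclusion about the pancreas.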